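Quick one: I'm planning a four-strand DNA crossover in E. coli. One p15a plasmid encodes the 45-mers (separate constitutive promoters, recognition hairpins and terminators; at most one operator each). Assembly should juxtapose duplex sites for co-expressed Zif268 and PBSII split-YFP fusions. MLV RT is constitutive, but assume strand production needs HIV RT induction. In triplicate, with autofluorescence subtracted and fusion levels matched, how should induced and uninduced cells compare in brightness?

The comparison depends on whether anything besides the assembled crossover can bring the two YFP halves together. Under the stated assumption, uninduced cells contain the plasmid, its transcripts, MLV RT and both fusions, but none of the DNA strands.

The plasmid deserves attention first, because besides encoding the strands it is double-stranded DNA carrying their operator sequences. Zinc fingers can bind it without induction. To act as a competing scaffold, however, it would need to hold the two sites within a few nanometres. Each 45-mer has at most one operator, and the intervening promoters, hairpins and terminators put the sites roughly a hundred or more base pairs apart, or tens of nanometres along the DNA. Supercoiling may allow occasional encounters, but at roughly ten to fifteen plasmid copies, these should add little signal and sequester little protein.

The YFP fragments also have an affinity for each other, and their complementation is essentially irreversible. This gives real fluorescence that autofluorescence subtraction will not remove. With fusion levels matched, it should be similar in both groups, and would conceal scaffolding only if expression were high enough for spontaneous pairing to dominate. A reduced fold change is more likely than a lost difference.

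Finally, inducing HIV RT can burden the cells, and slower growth allows more mature YFP to accumulate. Matching fusion levels removes much of that effect, leaving a probably modest contribution unless growth slows markedly. An induced strain lacking one essential strand would measure it.

Induced cells should therefore be brighter than uninduced cells, once there has been time for strand synthesis, assembly and YFP maturation. Uninduced cells should show a lower but nonzero background. The size of the increase depends on crossover yield and cannot be calculated from the design alone.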